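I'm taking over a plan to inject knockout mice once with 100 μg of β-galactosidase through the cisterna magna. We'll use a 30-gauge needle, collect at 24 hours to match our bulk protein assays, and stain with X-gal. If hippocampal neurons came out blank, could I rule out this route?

I'd be judging once, on another assay's clock, and until enough time passes, late and never look alike. Horse neutrophils get underrated when recordings designed for faster species stop before their oxidative burst peaks.

Bulk spread sets my clock, and neuronal accumulation may lag behind it, so I could abandon a usable route.

After ventricular injection, this enzyme stains mainly around vessels at 24 hours, and hippocampal neurons only by 48. I can only suspect as much for cisternal dosing, but a next-day negative wouldn't settle anything. I'll pilot 48, 72 and 96 hours at the same dose, scoring neurons apart from vessels against wild-type and untreated knockout sections.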